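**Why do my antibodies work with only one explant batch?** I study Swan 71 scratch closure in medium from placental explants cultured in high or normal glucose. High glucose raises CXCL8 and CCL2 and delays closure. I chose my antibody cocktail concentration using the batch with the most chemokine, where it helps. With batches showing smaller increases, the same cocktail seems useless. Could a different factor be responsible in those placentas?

**Accepted answer:** You set the dose on your richest batch. There it may leave a useful residue of chemokine, while in weaker batches it removes even the baseline that migration seems to require. Too little signal then looks just like too much.

Rank the batches by 1 − normal/high-glucose concentration for each chemokine, treating this only as an untested guide. Then retitrate in scratched monolayers, halving downward from your present dose and including zero. Test both single antibodies and the cocktail, since one alone may suffice for mild batches. Run everything in both paired media, alongside isotypes at equal total IgG and a serum control.

Score percentage closure as (A − H)/(N − H). Here A is high-glucose medium with antibody, and H and N are high- and normal-glucose media with isotype. Keep the lowest dose scoring near 1 that spares normal-glucose closure, then confirm it and neighboring doses on comparable batches.

This explanation has only modest support. Spiking normal-glucose medium with a range of recombinant chemokine concentrations will help test it.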